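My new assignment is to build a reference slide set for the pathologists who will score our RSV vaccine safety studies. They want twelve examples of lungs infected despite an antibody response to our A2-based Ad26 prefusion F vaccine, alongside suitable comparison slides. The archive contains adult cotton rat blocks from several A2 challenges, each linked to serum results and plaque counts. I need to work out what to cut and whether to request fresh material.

Such lungs arise when vaccination is just strong enough to induce antibodies but too weak to stop the challenge virus. Against matched A2, that gap barely exists. Our infected vaccinees will therefore be mostly seronegative, and I mustn't label them as responders. Blocks from 10⁶ pfu challenges won't rescue me either. Breakthrough stays rare, and readers could mistake inoculum-related alveolitis for a vaccine effect.

Fresh material needs two changes at once. I'll ask for vaccination at 2×10⁵ to 6×10⁵ particles, chiefly the low end, and a mismatched challenge with RSV B Wash 18537 at the usual 10⁵ pfu. Challenge comes after seven weeks and collection five days later. By 10⁶ particles, cross-protection would close the gap again.

Those doses have a narrow evidence base, so I'll pilot threefold steps for roughly three-quarters seroconversion. If 40% prove both seropositive and infected, twelve examples will take thirty animals, plus extras.

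I'll file infected nonresponders and protected responders separately, and include mock, prior-infection, and formalin-inactivated vaccine slides to anchor the scale.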